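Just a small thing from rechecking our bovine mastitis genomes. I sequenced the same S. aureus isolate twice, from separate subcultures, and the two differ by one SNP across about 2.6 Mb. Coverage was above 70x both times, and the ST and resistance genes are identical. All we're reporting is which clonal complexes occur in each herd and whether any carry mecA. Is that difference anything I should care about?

No, one SNP is well within what you'd expect from sequencing the same isolate twice. It could be a real mutation picked up during subculture or a stray base call, often in a repeat, and neither affects your clonal complex or mecA results. With coverage above 70x and matching ST and resistance genes, your repeat shows good reproducibility.

Keep whichever run has the better assembly, count the isolate once, and carry on without resequencing. If you like, note in the methods that independently sequenced subcultures of one isolate differed by a single SNP.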